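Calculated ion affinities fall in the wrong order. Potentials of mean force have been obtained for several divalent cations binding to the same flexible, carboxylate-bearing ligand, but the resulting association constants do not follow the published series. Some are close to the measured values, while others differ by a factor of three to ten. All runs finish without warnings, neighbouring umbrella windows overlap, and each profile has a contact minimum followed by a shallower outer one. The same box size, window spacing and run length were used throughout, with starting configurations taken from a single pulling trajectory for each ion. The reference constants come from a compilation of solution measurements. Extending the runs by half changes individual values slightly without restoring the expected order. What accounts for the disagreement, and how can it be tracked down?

The likeliest cause is the ion force field, with trapped coordination states a close second. Factors of three to ten amount to only 3 to 6 kJ/mol, well within the error of ion models fitted to hydration alone. Sampling must be checked first, however, or refitting will absorb its errors.

- The parameters may misbalance ligand and water binding. Simple fixed-charge models mainly distinguish ions by size, omitting the polarisation, charge transfer and ligand field effects behind trends such as the Irving-Williams series. The remedy is pair-specific oxygen terms or a 12-6-4 model calibrated against carboxylate binding. If charges are scaled, check the factor against acetate for each ion, since a uniform 0.8 can suit magnesium yet underbind calcium.
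- The windows may remember the pulling trajectory. Water exchange takes microseconds on magnesium and longer on nickel, against under a nanosecond on calcium, so neither overlap nor a modest extension proves convergence. Bias hydration number as well as distance, adding replica exchange if ligand torsions or chelation states are stuck.
- The calculated and measured constants may describe different things. Integrate over both minima for comparison with thermodynamic data, count the radial volume factor exactly once, and use a 1 M standard state. Correct for residual electrostatic attraction at the end of the profile.
- The compilation may mix conditions. Check ionic strength, protonation and stoichiometry in the original papers, preferring one study covering all the ions. Differences smaller than the scatter between laboratories do not establish an order.

Begin with the reference and integration checks, which need no new simulation. Next, plot hydration number and ligand contacts in each window for the worst ion, and rerun it from both fully hydrated and directly bound starts. A difference above 1 to 2 kJ/mol points to sampling.

If the two agree, calculate acetate binding for that ion and a well-behaved one. The same error pattern implicates the ion's carboxylate parameters, which can be fitted on acetate and then tested on the ligand. Correct acetate values point instead to ligand charges or torsions. Persistent failures, especially for transition metals, call for a polarisable or quantum treatment.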